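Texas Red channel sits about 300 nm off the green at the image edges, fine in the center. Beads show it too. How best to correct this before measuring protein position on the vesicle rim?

Use the beads to map the offset across the field, then correct each channel's coordinates with that map. An error that grows from the center outward is typical of lateral chromatic aberration, so a single image shift will not fix it.

1. Image 100 to 200 nm multicolor beads with the same objective, filters, zoom and pixel size as your vesicles. Collect a hundred or more positions, including the corners.
2. Fit each bead's center in both channels and calculate an affine transform from red to green, using Fiji, Python or MATLAB. Move to a second-order polynomial only if the residuals show a pattern.
3. Test it on a separate bead image. Aim for residuals of about 20 to 30 nm or less, and well below the displacement you want to measure.
4. Locate the rim in each raw channel using radial intensity profiles, then transform the coordinates. This avoids interpolation blur. For overlays, warp a copy.
5. Check vesicles carrying both green and red lipid dyes, whose rims should coincide everywhere in the field.

Avoid registering on the protein signal itself, since that could erase a real displacement. Check bead z-stacks too, because a focal offset between colors can change the apparent radius. Recalibrate after any optical change, and if edge residuals remain too large, center each vesicle before imaging.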